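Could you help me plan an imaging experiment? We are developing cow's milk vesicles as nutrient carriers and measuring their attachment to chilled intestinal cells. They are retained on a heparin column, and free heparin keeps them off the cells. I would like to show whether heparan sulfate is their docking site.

Vesicles that heparin captures and blocks can still be held back by native heparan sulfate. In fibroblast systems, removing it from either surface can boost attachment roughly 2- to 2.5-fold.

Digest cells and vesicles separately with heparinases I and III, confirm removal, and compare each with its mock at 4°C. Above all, choose exposure using a digested sample and keep 0.1 to 5 times control linear, or saturation may conceal a gain. More binding suggests a barrier, while less suggests docking. Results vary across labs, so test which applies to milk vesicles.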